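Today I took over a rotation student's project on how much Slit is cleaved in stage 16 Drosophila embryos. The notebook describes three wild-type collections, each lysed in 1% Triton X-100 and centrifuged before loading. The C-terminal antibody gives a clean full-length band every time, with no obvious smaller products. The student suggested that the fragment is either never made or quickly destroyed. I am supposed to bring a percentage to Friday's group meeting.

I should withhold the percentage until I know whether our preparation recovers the fragment. It could have gone out with the pellet, leaving the same blot whether cleavage was rare or extensive.

The quick checks come first. I will probe for the N-terminal product near 150 kDa, which is evidence of cleavage by itself, and inspect the C-terminal blot at two positions. The fragment can be obvious around 80 kDa in 0.5% NP-40 without collagenase, yet rarely visible in Triton and detectable around 40 kDa after collagenase. Labs disagree for reasons nobody has established, so I cannot assume the detergent is responsible or skip testing our stock. If something shows at 80 kDa, I will see whether it almost disappears in amontillado mutants.

If neither band shows, my bench plan is as follows.

1. I will break up about 75 embryos in 500 µL M3 with roughly six straight strokes of a loose Dounce pestle. Full-length Slit in the medium without tubulin tells me the force is about right.
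2. I will spin at 4,000 × g for five minutes and blot the medium, using a cutoff well below 40 kDa if I concentrate it.
3. I will wash the cells in PBS, resuspend them in 20 µL and add 2 µL of type VII collagenase at 10 mg/mL. They will sit for 20 minutes at room temperature beside a mock digest.
4. I will spin at 4,000 × g for seven minutes and run both supernatant and lysed pellet.
5. I will extract detergent-insoluble material in hot SDS and check that collagenase does not produce the band from soluble intact Slit.

An enzyme-dependent band would suggest matrix retention without excluding degradation. Fragment / (fragment + full-length) estimates the steady-state cleaved fraction only if both are recovered and detected comparably. If the lanes remain empty at both sizes on Friday and recovery is untested, I will say that the extent of cleavage is unknown.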